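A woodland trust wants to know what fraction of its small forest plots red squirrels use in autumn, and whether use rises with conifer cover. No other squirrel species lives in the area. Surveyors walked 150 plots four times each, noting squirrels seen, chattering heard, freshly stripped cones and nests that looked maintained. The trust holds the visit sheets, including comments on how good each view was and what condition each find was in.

Estimate a true and a false detection probability for each sign, and anchor them by grading individual observations as certain or ambiguous. This follows from how the records arise.

A plot is either used that autumn or unused, so write z ~ Bernoulli(ψ), with logit(ψ) = a + b·conifer cover.

A used plot yields sign s on a visit with probability p_s. An unused plot yields it with probability f_s, because old cones can look fresh and outside chatter can sound close. These mistakes have different causes and need different rates. Keep a binary record per sign, plot and visit, scoring old sign and calls not clearly inside as zero. Then

y_s ~ Bernoulli(z·p_s + (1−z)·f_s).

If signs are independent given z, overall detection per visit is 1−∏(1−p_s), and overall false detection is F = 1−∏(1−f_s). Over four independent visits, an unused plot produces some record with probability 1−(1−F)^4. If F were 0.05, that would be nearly one in five. Ordinary pooling accepts all those plots as used, and separating signs while leaving f at zero still does.

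Sparse records could reflect either elusive squirrels or mistakes. However, if an observation cannot be false, its probability is z·p_s, so recording it forces z = 1. Plots confirmed this way reveal the true detection rates, which helps separate out the false ones elsewhere.

Grade from the comments using fixed rules. A clear view inside the boundary confirms use, whereas a glimpse in the canopy is ambiguous, so one sign supplies both grades. Chatter stays ambiguous although it comes directly from an animal.

Give each p_s and f_s a logistic regression with few covariates, fit by MCMC, run posterior predictive checks by sign, and report both overall rates. Compare ψ and b after refitting with f = 0, pooled signs and stricter grading. Confirmations must never be wrong, and if they are scarce, simplify and vary the priors.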